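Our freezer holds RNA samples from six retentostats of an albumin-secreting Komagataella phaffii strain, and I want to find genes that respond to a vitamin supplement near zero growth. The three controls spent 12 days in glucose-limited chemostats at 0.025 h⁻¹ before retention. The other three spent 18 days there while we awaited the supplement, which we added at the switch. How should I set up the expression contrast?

Your contrast cannot separate the supplement from six extra chemostat days. Even after steady state, such a delay can roughly double later maintenance demand and reduce viability, so expression could differ without any vitamin effect. No covariate can fix this, because every supplemented culture waited longer.

Before sequencing, repeat the supplemented runs, inoculating only once supplies arrive. Confirm steady state and switch on day 12, about seven volume changes, then compare matched runs. Evidence for the duration effect is limited; replicated, unsupplemented day-18 runs would test it in your strain.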